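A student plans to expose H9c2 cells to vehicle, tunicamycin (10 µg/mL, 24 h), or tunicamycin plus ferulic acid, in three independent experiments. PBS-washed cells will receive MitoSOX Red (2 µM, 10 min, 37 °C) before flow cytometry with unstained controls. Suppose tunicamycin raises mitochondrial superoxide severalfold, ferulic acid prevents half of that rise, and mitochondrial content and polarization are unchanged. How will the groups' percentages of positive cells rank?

Tunicamycin alone will give the highest percentage of MitoSOX-positive cells, tunicamycin plus ferulic acid will be intermediate, and vehicle will be lowest.

MitoSOX Red is a positively charged probe that accumulates in mitochondria according to their membrane potential. Superoxide oxidizes it to a fluorescent product that is retained in the cell. Because mitochondrial content and polarization are unchanged, all three groups should load similar amounts of probe, and differences in fluorescence will mainly reflect how quickly it is oxidized. Washing before staining also removes most extracellular ferulic acid, leaving little to interfere with the probe in solution.

One might wonder whether the assay is sensitive enough to separate the groups. That would be a real concern if superoxide changed by only a few percent, or if the signal stayed buried in autofluorescence. Here the rise is severalfold, 2 µM for 10 min at 37 °C is an ordinary working condition, and flow cytometry measures thousands of cells per sample. As an illustration, if tunicamycin raises superoxide from 1 to 4 relative units, ferulic acid brings it down to 2.5. Differences of that size are well within the method's reach, and the unstained controls show how much of the signal is background.

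As fluorescence rises, more cells cross a fixed positive threshold, placed in the usual way so that basal staining leaves most vehicle cells below it. Tunicamycin shifts the distribution furthest, while ferulic acid moves it partway back. The ferulic acid percentage need not lie exactly halfway between the others, because the fraction crossing a threshold is not proportional to superoxide production. Even so, the three experiments should give the same order: tunicamycin, then tunicamycin plus ferulic acid, then vehicle.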